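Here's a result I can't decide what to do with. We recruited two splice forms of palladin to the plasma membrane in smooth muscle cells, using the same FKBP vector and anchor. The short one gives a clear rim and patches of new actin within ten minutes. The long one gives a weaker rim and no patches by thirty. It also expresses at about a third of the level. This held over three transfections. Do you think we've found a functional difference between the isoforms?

Not yet. The simplest explanation is that less of the long form reaches the membrane, leaving it below the threshold for making patches. Three transfections show that the result is reproducible, but the expression difference came along each time.

Your existing images may settle it. For each cell, plot patch formation against the absolute gain in membrane fluorescence, using the same tag, settings and time point. Avoid the membrane-to-cytoplasm ratio here, since it hides the amount delivered. If short-form cells with equally weak rims still make patches, you have a good case. If they don't, dose could explain everything.

If the ranges barely overlap, repeat with the short-form plasmid at a half, a quarter and an eighth of the usual amount, keeping anchor constant and making up the total with empty vector. Follow both for an hour in case the long form is just slower. Run a blot against the tag too, because a cleaved long fusion could give a rim without delivering intact palladin.

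If the long form still recruits poorly at matched expression, actin may be holding it back. Try releasing it with 500 nM latrunculin A plus 1 µM rapamycin for 15 to 20 minutes, then wash into rapamycin alone and image regrowth immediately. Treat both isoforms alike and include controls without rapamycin. This may need tuning for palladin, so check that the rim strengthens.

Should the difference survive matching, move FKBP to the other end and check that the long form still localizes to stress fibers before rapamycin. Its extra sequence could alter its orientation at the membrane. A difference at matched recruitment with both tag positions would convince me.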